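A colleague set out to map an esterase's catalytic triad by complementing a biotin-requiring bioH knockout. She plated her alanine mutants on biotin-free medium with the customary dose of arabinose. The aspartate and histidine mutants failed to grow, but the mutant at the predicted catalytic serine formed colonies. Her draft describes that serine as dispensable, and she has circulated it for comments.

These colonies do not justify that conclusion. Arabinose raises pBAD expression by tens of times, and cells require only traces of biotin, so a nearly dead enzyme can suffice. She should repeat the test on biotin-free glycerol plates containing avidin but no inducer, checking that the wild type complements and the empty vector cannot. If the serine mutant now fails while still growing with added biotin, its dependence on induction is consistent with a missing nucleophile. A dilution series of purified protein would then help separate a catalytic defect from instability.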